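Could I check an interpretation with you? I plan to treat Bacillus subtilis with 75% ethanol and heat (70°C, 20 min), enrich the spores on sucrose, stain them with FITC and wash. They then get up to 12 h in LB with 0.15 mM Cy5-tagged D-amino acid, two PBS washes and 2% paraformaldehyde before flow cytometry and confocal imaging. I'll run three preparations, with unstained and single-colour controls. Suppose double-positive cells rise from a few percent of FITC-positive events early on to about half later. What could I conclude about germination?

If this went wrong despite clean controls, I would look first for Cy5 appearing on a FITC-positive particle without wall synthesis, since unstained and single-colour samples only settle background and spillover. Could the probe simply stick to dormant spores? Their cores exclude it, but their coats can adsorb dyes. To explain the result, though, that binding would have to start at a few percent, build over hours, survive washing and reach half the population. I would expect adsorption, including to any killed vegetative cells left after enrichment, to show up largely in the early samples. Meanwhile, B. subtilis spores tolerate this ethanol and heat treatment, and LB readily supports germination and outgrowth. Incorporation is much the likelier source of the rise.

Next I wonder whether each event is still one original spore. FITC mainly labels the coat, which is shed during outgrowth, so descendants can leave the FITC gate while empty coats remain in it. A dormant spore stuck to a labelled rod could also score as double-positive. Over 12 hours, these effects could shift the percentage substantially in either direction. However, both require that some spores have already grown out, so they limit the number more than the interpretation. The planned confocal images should distinguish Cy5 in the walls of swelling or emerging cells from a rim on unchanged spores or a clump.

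I would conclude that the labelled spores are germinating and proceeding into outgrowth with active peptidoglycan synthesis, with wall-localised Cy5 in the images as confirmation. I would report that about half of FITC-positive events became Cy5-positive, without equating that to exactly half of the starting spores germinating. The label reports a stage after germination itself, and the late counts are affected by coat shedding and division.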